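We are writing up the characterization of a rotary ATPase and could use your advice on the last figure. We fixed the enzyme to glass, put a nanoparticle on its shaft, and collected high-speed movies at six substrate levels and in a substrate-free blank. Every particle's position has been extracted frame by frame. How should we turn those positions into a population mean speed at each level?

Let spectra choose your rotors and time them. Demanding a visible ring can exclude most active motors and enrich slow ones, even though the kinetics look sound. Following angles in noisy tracks misses revolutions.

For each particle, Fourier transform x + iy and separate the power into the motor's direction, F, and its opposite, R. Above the drift band, calculate sum(F − R)/sum(F + R). Accept particles reaching 0.15 overall and 0.2 during spinning, whatever their shape, raising these limits until blanks rarely pass. Fit a Gaussian to each rotor's F − R during spinning, and average the center frequencies.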